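# Immunostaining tissue that carries a fluorescent reporter

In fixed zebrafish retinal sections, YFP and DsRed reporters can survive both lithium borohydride bleaching and the citrate boiling that quenches GFP. If you assume that boiling frees their channels, you risk mistaking reporter for target. Ordinary imaging cannot separate a reporter from a dye in the same channel, so surviving YFP could account for all the green staining in cells expressing it.

Survival is known qualitatively from paraformaldehyde-fixed larval cryosections of Tg(rho:YFP) and Tg(ptf1a:dsRed). These proteins may be more resistant than GFP, or simply more abundant, and another line or fixation might behave differently. Results also differ between labs, so check your own line, and treat any reporter's channel as occupied until you have.

1. Image unstained sections before and after your exact treatment, at your intended staining exposure, alongside a treated non-transgenic sibling. A workable retrieval is 20 minutes at about 100°C in 10 mM sodium citrate, pH 6. Repeat the check when the line, age, fixation or heating changes.
2. If the reporter survives, reserve its channel in every round. This costs one antibody channel but provides a cell marker. With YFP, avoid 488 dyes and detect the target in a separate channel, such as far-red, or stain non-transgenic tissue.
3. Include a no-primary control from the reporter line, since a non-transgenic control cannot reveal surviving reporter.
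4. For repeated staining, a workable order is weak targets first and persistent labels last. Quenched GFP can be recovered with anti-GFP. Leave this until the final round, because limited evidence suggests that the resulting signal resists removal.
5. Between rounds, bleach with 1–2 mg/ml lithium borohydride for 30 minutes under at least 300 lux of white light. This reduces Alexa Fluor 488 and 647, but Alexa Fluor dyes in the 555 channel can resist. If they do, inactivate them in pH 6 citrate at 60°C, allowing 30 minutes for secondary antibodies or 20 minutes after hybridisation chain reaction. Some signal can remain, so image each channel before restaining.

Using 488 dyes with ordinary controls is right in tissue without a reporter, and a far-red stain in a YFP line can be read normally with suitable filters. If your treated reporter falls to the sibling's background, reuse its channel. If signal remains, or you have not checked, put the target in another channel.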